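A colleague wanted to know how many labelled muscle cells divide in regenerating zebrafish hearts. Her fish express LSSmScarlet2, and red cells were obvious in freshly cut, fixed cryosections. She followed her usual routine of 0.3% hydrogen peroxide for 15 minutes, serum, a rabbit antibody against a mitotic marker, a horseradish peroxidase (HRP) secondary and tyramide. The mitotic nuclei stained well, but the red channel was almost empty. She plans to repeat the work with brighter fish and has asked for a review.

Brighter fish are unlikely to help, because the probable cause is her first incubation. A quarter of an hour in 0.3% peroxide at room temperature can extinguish LSSmScarlet2 entirely, although this is regarded as the gentle way to block peroxidase. She should not score the few remaining cells, since they probably overrepresent the highest expressers.

The repeat should use fresh sections and leave that incubation out. I would wash in PBS for 5 minutes three times, block for an hour with 5% normal serum and 0.3% Triton X-100, add the rabbit primary, wash again and finish with a far-red fluorescent anti-rabbit secondary. With no enzyme involved in detection, endogenous peroxidase no longer matters.

Should the nuclei be too faint, she can try tyramide on tissue that has had no peroxide pretreatment. One slide should get tyramide without the HRP secondary to reveal the heart's own activity. Trapped blood is a likely source, and perfusing future hearts, where practical, would reduce it. She also needs to test the development step and keep it short. Its buffer carries roughly 0.0015–0.003% peroxide, a dose that has not been shown to spare the reporter.

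If the background really does demand a block, she can photograph the red cells first and align those pictures with the stained ones. Alternatively, she can use a non-rabbit antibody validated against LSSmScarlet2.

Little is known about the exact loss in fixed heart, so she should rehearse her chosen procedure on a spare slide, with another kept in buffer. She should photograph the same cells at the start and the end without changing the settings, subtract background, and divide final by initial intensity. If that ratio matches the buffer slide and the dim cells can still be counted, she can stain the remaining hearts.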